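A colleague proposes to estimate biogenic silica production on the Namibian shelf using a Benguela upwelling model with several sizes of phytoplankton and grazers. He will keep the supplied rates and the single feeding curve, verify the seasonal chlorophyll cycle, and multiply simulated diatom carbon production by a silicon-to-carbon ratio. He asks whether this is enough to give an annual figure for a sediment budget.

A quick estimate could put silica production far too low while passing the chlorophyll test, because other algae can supply the pigment. In a size-structured model of California upwelling, diatoms trail every other group as long as grazers have one low-prey refuge in common. They take over the coast when feeding thresholds scale suitably with body volume. For the Benguela, that makes a check worthwhile without guaranteeing the outcome.

He should compare modeled group biomass with shelf samples and proceed as planned if diatoms match. If they are deficient, he should try T = 0.012·V^0.27 mmol C/m³, using each grazer's volume V in µm³, instead of strengthening the common refuge. Subtracting T from preference-weighted total prey gives X, with negative values set to zero. The factor X/(X + k)·(1 − exp(−ΛX)), where k is half-saturation and Λ = 1 m³/mmol C, then replaces the old saturation and refuge terms.

A shelf box supplied with upwelled nutrients can test both versions cheaply. He should not count on large zooplankton or the biggest diatoms appearing. If diatom biomass becomes realistic, with tolerable chlorophyll, grazer sizes and zooplankton-to-phytoplankton carbon, he should compute silica production with the new thresholds.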